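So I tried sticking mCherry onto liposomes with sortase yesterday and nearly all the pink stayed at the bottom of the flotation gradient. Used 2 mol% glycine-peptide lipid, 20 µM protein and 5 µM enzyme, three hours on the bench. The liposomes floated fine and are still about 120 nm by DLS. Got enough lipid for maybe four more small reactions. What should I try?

My best bet is that too little glycine is accessible at the membrane, so sortase is hydrolyzing the mCherry instead. At 1 mM total lipid, for example, you have only about 10 µM facing outward.

Before using more lipid, react the mCherry with 1 mM soluble glycine peptide and check it by intact mass, alongside yesterday's bottom fraction.

- If the control works and yesterday's protein is hydrolyzed, raise total lipid to 5 to 10 mM in a smaller volume and stop earlier.
- If the control works and yesterday's protein is intact, suspect poor access to the surface. Use more enzyme and omit any shielding PEG lipid. A PEG spacer under the glycines is the longer-term fix.
- If the control fails, try fresh sortase in phosphate-free buffer with 5 mM calcium, and check that the motif is intact and has a flexible spacer.

Then spend one reaction on concentrated liposomes with 20 µM protein, and a second on the same with fourfold more enzyme, sampling at one and four hours. Save the other two for repeating the winner. Measure the fractions by fluorescence, because useful coupling can leave most of the pink at the bottom when protein is in excess.

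If neither works, His-tagged mCherry on nickel-chelating lipid is the easiest fallback, provided reversible attachment will do.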